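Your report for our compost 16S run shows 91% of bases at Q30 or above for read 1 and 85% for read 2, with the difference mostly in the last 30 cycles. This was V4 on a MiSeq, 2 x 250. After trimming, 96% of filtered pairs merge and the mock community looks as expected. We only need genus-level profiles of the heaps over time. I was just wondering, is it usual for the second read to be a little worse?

Yes, that's entirely usual, and your run looks good. Read 2 is sequenced later, after the clusters have been regenerated and the reagents have spent longer on the instrument, so its quality tends to fall a little sooner, particularly in the final cycles. Both reads are comfortably above Illumina's overall specification of 75% of bases at Q30 for 2 x 250.

Because V4 is only about 253 bases long, the reads overlap extensively, and the weaker end of read 2 is covered by the strong early part of read 1. With 96% of pairs merging and the mock community looking right, there's no reason to rerun anything. Keep your trimming settings and go ahead with the genus-level profiles.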